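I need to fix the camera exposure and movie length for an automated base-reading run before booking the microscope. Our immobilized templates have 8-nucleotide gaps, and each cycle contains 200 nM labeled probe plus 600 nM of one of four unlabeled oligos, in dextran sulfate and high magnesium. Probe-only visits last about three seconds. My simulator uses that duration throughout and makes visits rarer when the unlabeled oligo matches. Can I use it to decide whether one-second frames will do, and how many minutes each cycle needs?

Calibrate the durations before trusting either setting. At 600 nM, a matching oligo can curtail visits considerably, even though you designed no toehold. Your simulator would then exaggerate visit length and detection efficiency, distorting its predicted error rates.

On a known template, use fast frames to record matched and one-mismatch oligos separately at several concentrations from zero to 600 nM. Fit every dwell distribution, allowing two exponentials, and calculate the population-weighted mean τ. Try 1/τ = 1/τ₀ + kC to interpolate over concentration C, fitting k yourself. Measure arrival frequencies as well, and close with a probe-only recording to check template survival. This pilot matters because the effect has appeared in some labs' hands and not in others. Keep your constant duration if τ proves flat.

Give the simulator the measured distributions and frequencies, including the loss of brief events. Choose an exposure several times shorter than the shortest dwell you need to resolve. Then lengthen the simulated movie until picking the oligo with the fewest localizations meets your accuracy target, and confirm those settings on known bases.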